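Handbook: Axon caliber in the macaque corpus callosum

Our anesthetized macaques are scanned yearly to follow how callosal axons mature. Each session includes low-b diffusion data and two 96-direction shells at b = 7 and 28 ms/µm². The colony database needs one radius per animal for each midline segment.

Signal from one axonal compartment encodes the same radius in its spherical mean (SM) and spherical variance (SV).

1. Extract normalized order-0 (SM) and order-2 (SV) harmonic norms. Average within segments, because noise distorts SV.
2. Calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), D₀ ≈ 2.5 µm²/ms, and low-b fitting supplies D∥.
3. Compare them, because biased radii also repeat well.
4. Label persistently different values "effective MR radii." SV cancels somas, but glial processes can inflate both, usually SM more.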